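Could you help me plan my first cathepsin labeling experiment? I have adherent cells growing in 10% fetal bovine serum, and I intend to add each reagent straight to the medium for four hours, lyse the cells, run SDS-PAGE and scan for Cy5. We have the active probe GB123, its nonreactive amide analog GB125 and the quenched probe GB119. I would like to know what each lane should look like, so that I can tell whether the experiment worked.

Expect a strong band near 66 kDa with both GB123 and GB125, but only a weak one with GB119. Non-quenched Cy5 probes can label serum albumin without their warhead, and that signal survives SDS-PAGE, so demanding a blank GB125 lane could make you discard a good experiment. Run each probe with and without a one-hour pretreatment with 50 µM JPM-OEt. Count only bands, expected around 24–35 kDa, that the inhibitor suppresses and GB125 does not label. The evidence covers just this probe family, so scan the whole gel to confirm your own pattern.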